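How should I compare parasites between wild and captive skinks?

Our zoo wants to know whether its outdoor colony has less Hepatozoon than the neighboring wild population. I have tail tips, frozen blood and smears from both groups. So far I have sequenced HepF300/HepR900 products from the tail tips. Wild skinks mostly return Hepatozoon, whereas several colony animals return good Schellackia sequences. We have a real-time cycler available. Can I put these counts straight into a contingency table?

First change every Schellackia animal to "Hepatozoon unknown." Those primers target Hepatozoon but prefer eimeriorinids like Schellackia when offered both, and the losing template can vanish from the trace. Your colony could appear to have less Hepatozoon simply because it has more Schellackia. Here is how I would proceed.

1. Switch to the blood, using either salt or kit extraction. Expect tail tips to miss something like a third of the infections detectable in blood.

2. Give each unknown animal an independent test, either hemogregarine-specific PCR with the HEMO pair or melt-curve qPCR. This is the step that protects your comparison. Gamonts on a slide prove hemogregarine infection too, but you need a molecular negative to write "not detected."

3. Extend qPCR to all skinks if you can, since ordinary PCR and microscopy overlook light infections. Bring extracts to one concentration, such as 10 ng/µl, and include plasmid standards spanning 5 to 500,000 copies. Place your cutoff where replicates start disagreeing by more than one cycle.

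4. Inspect the melt curves. Depending on the assay, Hepatozoon may melt near 81°C, with mixed infections adding a peak about 1–2.5°C higher. Establish the positions with your own controls and confirm extra peaks by sequencing. Leave mixed samples out of intensity estimates, as both products fluoresce.

5. Line up the methods for each parasite and count any verified positive. For each group of N skinks, with P positive and U unresolved, quote P/N to (P+U)/N. See whether your conclusion holds across those ranges.

Any of these methods can miss Schellackia, and the qPCR may favor Hepatozoon, so do not declare animals free of Schellackia. Asking whether the groups share Hepatozoon haplotypes would require sequencing a more variable fragment. Finally, the masking is thinly documented and its strength is unknown, so try some deliberately mixed templates in your own setup.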